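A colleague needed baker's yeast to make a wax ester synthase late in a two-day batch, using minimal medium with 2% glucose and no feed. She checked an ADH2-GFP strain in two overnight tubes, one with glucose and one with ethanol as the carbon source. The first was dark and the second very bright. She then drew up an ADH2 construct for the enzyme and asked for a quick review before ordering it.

Hold the order, because brightness in the ethanol tube does not predict expression after a glucose batch runs dry. In minimal medium, ADH2 may then deliver only about a thirtieth as much. SSA1 is the better starting point, since its signal peaks at around two days, whereas HXT7 suits a one-day harvest. Follow GFP from all three through the actual batch, measuring glucose and ethanol alongside, and favour low early and high late expression. SSA1 has only limited reporter evidence behind it, so compare wax titres from the best two.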